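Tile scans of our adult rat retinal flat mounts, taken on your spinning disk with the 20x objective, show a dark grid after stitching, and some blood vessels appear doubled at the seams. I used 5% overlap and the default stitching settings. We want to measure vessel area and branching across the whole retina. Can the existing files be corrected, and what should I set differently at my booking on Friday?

Yes, they can probably be rescued if you kept the raw tiles. The grid comes from uneven illumination, and the doubled vessels most likely from too little overlap for reliable alignment.

In Fiji, estimate and apply a flat-field correction with BaSiC, one channel at a time. Then restitch with Grid/Collection Stitching, with compute overlap on and linear blending, or use BigStitcher. If vessels are offset by the same amount at every seam, suspect camera rotation or pixel calibration, which we should check before you scan. Where doubling persists, rescan or exclude those strips, since it inflates both area and branch counts.

On Friday, use 15% overlap, or 20% if the peripheral vessels are sparse, and save the individual tiles. Take a flat-field reference for each channel with a uniform dye solution or fluorescent slide, using the same optics, plus a dark frame. Crop to the central camera area if the corners remain very dim. Use a focus map and z-steps of about 1 to 2 µm through all the vascular layers, keeping exposure constant and unsaturated.

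Stitch a 3 by 3 test before committing to a whole retina. For branching, analyse the plexuses separately, because a single projection turns vessels crossing at different depths into false junctions.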